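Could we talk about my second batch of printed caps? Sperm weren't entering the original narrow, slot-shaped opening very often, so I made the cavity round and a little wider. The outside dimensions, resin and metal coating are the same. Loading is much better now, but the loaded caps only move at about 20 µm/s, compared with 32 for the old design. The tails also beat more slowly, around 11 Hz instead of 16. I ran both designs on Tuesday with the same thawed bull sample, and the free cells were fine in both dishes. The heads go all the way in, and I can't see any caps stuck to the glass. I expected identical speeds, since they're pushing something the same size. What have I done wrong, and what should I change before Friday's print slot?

Your loading fix worked, but it has probably changed how the cell is held. Equal outside dimensions give roughly equal drag, while thrust depends on the beat, which responds to how the head is restrained. Dividing speed by frequency gives 2.0 µm per beat for the old caps and 1.8 for the new, so the slower beat explains most of the loss.

My best bet is the round section. A bull sperm head is a flat paddle, roughly 9 by 5 by 1 µm or thinner, which the slot locked to the cap. In a round hole it can roll freely, and that looser hold can slow the beat by as much as you're seeing, though the reason is unclear. That calls for restoring the flat seat. The other candidate is that the heads now sit deep enough for the wall to surround part of the midpiece, restricting or loading the base of the tail. The fix for that is a shallower cavity or an internal stop that leaves the neck at the rim.

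Before Friday, compare about ten swimmers of each design in Tuesday's videos. Look at how much tail protrudes, where bending begins and whether the cell moves relative to the cap. A rolling cell's tail looks briefly straight each time it turns edge-on. Rolling inside the cap, rocking or an angled tail points to fit, whereas less exposed tail in the slowest swimmers points to depth. If the beat instead starts normally and fades over minutes, suspect uncured resin in the cavity, and extend the development and rinsing.

I'd make the main print a short, round funnel tapering into the original slot, keeping enough slot to stop the head turning. That should keep the easy entry and restore the grip. If there's room, print slot depths of about 5, 7 and 9 µm, a shallow round version and both existing designs, with small identifying marks so you can compare them in one dish. Check that the slots remain open after coating. If you steer magnetically, compare them all in your working field, since a static 5 to 10 mT can itself increase distance per beat.

If none wins, use the original caps with a higher sperm concentration or a longer loading time.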